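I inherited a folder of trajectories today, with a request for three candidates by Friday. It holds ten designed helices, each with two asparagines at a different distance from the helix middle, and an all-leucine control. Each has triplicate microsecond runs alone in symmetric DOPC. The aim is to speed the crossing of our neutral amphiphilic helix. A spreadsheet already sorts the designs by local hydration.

What actually varies here is depth, so I can't just send the top three rows. I expect hydration to crest partway in, while the barrier generally keeps dropping toward the center. Buried asparagines can clear tails from the core and bring no water with them. The spreadsheet would mark those as failures.

I therefore need a tail column. Once I've excluded helices that left the transmembrane state, I'll compute T, the mean number of tail beads no more than 2.0 nm sideways from the helix and 0.5 nm above or below the center. I'll redo water as W, with limits of 2.5 nm and 2.0 nm, looking at each leaflet for off-center pairs.

Next I'll plot T(control) − T(design) and W(design) − W(control) against depth, with replica error bars. The first decides my order, and the second splits similar designs. Where noise swamps both, I'll go deeper.

This remains an inference, and other labs haven't consistently seen the same thing. I'll label Friday's list provisional and queue barrier calculations for it, plus the spreadsheet's winner.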